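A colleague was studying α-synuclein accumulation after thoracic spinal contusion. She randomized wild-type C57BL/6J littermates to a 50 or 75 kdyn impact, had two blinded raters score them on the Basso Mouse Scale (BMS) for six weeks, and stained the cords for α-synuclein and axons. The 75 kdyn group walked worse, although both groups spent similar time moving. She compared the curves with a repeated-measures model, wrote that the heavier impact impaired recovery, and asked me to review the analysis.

A BMS score reflects both the circuitry that survives and the drive that circuitry receives. This matters when groups differ in dopamine signalling before they are injured. Constitutive α-synuclein knockouts, for example, can walk normally before contusion and then trail controls by about two points despite better axon sparing and normal activity. With those mice, I would ask for scores in both genotypes before and 15 minutes after a D1/D5 agonist, to see whether surviving circuits lack drive.

Her animals, however, are all wild-type littermates assigned at random. α-Synuclein is only something she stained for, and nothing was done to remove it or to alter dopamine release in either group. Any extra loss of descending input after the heavier impact is part of the injury effect she set out to measure.

I told her that the analysis is appropriate and needs no drug challenge. She should report the drug-free curves with the group difference and its confidence interval, present the axon counts alongside them, and keep her conclusion.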